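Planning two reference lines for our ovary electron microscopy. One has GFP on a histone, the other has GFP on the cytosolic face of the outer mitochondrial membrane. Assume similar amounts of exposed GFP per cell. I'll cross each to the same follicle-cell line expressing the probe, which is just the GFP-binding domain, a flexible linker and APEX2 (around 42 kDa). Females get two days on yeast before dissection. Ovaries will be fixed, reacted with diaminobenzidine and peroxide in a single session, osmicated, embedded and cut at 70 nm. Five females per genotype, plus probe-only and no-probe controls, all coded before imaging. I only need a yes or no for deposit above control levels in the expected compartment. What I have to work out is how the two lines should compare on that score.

Let's start from what APEX staining relies on in cultured cells, where it was developed: available haem, easy reagent access and an enzyme that reaches its target. Follicle cells form a thin layer near the egg chamber surface, and both lines share the same probe and chemistry, so the first two should be comparable.

Access to the histone deserves a thought, because our probe has no nuclear localization signal. However, nuclear pores have a soft size limit, and a flexible 42 kDa protein should cross passively over roughly minutes to an hour. We allow days. Exclusion would have to be almost complete to give a negative, and binding to histone-GFP traps whatever enters. Probe can also travel in with newly made histone.

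We should also consider background. Histone label is spread through a larger volume, and free probe adds haze, but concentration on chromatin should exceed the probe-only level. Endogenous mitochondrial staining lies mainly in the cristae, which our no-probe control distinguishes from an outer rim.

We should expect a yes for both lines, with deposit on nuclear chromatin in one and around the cytosolic face of mitochondria in the other. Their intensities may differ, but we do not need to add a localization signal.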